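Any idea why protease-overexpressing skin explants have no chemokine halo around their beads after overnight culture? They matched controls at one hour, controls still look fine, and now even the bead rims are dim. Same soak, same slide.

My best bet is that the protease is destroying the chemokine. Matching halos at one hour argue against unequal loading, and good controls on the same slide argue against failed detection. Dim rims suggest the beads have run down too, so the overnight images can't separate a weaker supply from faster loss in the tissue. There are three possibilities worth separating:

- If the chemokine is degraded, you should find fragments or little protein anywhere. An inhibitor should restore the halo, for example 10 to 25 µM GM6001 for an MMP or aprotinin for a trypsin-like protease.
- If the protease sheds proteoglycans or clips the chemokine's matrix-binding region, the protein washes away as the bead empties. It should turn up in the medium at or near full length. Inhibitors rescue this too, so rescue alone won't prove degradation.
- If only the tag or epitope is removed, the chemokine may still be there. A polyclonal antibody or one against another region should reveal it, even in your existing samples.

The quickest test is to incubate chemokine overnight in cell-free conditioned medium from each explant type, with and without inhibitor, then blot from a Tris-tricine gel to resolve small shifts. Use the explants themselves if the protease is membrane-bound. If the chemokine stays intact, stain the tissue for heparan sulfate loss.

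On the repeat, save the medium and add 3 and 6 hour time points. Measure a thin band just inside each bead's edge at the same unsaturated exposure, report any drop, and compare halos at times when the rims still match controls. In that window, a halo that broadens favours washout, while one that shrinks favours degradation.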